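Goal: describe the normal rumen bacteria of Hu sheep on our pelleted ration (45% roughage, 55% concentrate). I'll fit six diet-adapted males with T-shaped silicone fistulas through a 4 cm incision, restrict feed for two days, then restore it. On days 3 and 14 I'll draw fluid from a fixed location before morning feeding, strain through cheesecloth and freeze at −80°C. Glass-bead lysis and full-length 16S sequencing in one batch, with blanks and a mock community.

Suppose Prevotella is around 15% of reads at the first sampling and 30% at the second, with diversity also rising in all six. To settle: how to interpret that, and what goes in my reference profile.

The change most likely reflects recovery from surgery and feed restriction. Day 3 stays out of the reference profile, and the two dates should not be averaged. Day 14, with Prevotella at about 30% of reads, is the better estimate, but it is provisional until a later sample shows that the community has levelled off.

Timing is the main reason. On day 3 the sheep have had about one day of restored feed after an operation and two days of restriction. Rumen fluid turns over roughly once or twice a day, so two days of short rations is ample to reshape its bacteria, while recovery can take days to weeks. Prevotella uses starch, hemicellulose and protein, and a rebound as intake returns makes sense. Any antibiotics given at surgery would add to the disturbance.

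Could air entering through the fistula contribute? Some gets in during surgery, but rumen contents consume small amounts of oxygen quickly, so a lasting effect would need a leaking seal. Reduced intake is the likelier driver, although this design cannot separate the two. Either way, all six animals had the same procedure, so their agreement shows a consistent response without showing that either date is normal. There is no preoperative sample to confirm a return to the original state.

Processing is an unlikely explanation, because sampling site, time of day, lysis and sequencing batch are the same for both dates.

I will add samples on about days 21 and 28, recording intake and pH and checking the seals. If day 14 matches these with no continuing trend, I will include it. Otherwise, I will use only the later, stable dates. The reference will give the mean and range of relative abundances across the six sheep, described as the pre-feeding rumen fluid community of recovered, fistulated Hu males on this ration.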